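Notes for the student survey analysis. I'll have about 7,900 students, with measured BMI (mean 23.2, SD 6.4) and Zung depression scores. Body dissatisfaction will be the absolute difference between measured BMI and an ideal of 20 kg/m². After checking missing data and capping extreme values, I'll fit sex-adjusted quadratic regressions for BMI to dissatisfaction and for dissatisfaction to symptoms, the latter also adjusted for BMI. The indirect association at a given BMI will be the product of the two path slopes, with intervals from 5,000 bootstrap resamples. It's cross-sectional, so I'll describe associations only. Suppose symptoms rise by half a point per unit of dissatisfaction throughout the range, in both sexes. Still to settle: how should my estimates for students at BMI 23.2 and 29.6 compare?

My estimate will come out larger at 29.6, although the true indirect association is 0.5 points per BMI unit at both values. Dissatisfaction is an exact V with its corner at 20, so its slope is +1 everywhere above that. Could a quadratic distort this enough to matter? Yes, because many students fall below 20, forcing a bend, and a parabola keeps steepening. With roughly normal BMI, fitted slopes would be about 0.4 and 1.1, giving products near 0.2 and 0.55. Bootstrapping would only put tight intervals around this artefact. I'll use the known slopes of −1 and +1 instead, and note that this dissatisfaction score is simply BMI recoded.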